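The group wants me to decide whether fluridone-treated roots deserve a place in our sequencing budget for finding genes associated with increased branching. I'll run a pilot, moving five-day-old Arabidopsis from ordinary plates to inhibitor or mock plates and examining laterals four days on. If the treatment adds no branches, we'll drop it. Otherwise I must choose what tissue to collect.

I could reject a useful treatment by counting whole roots. After transfer to fluridone, older tissue can carry extra emerged laterals while newer tissue carries fewer, so the sum may barely move. Looking only at new growth would miss the very response we want, and grinding whole roots would mix the two.

I'll mark the tips at transfer, then compare counts and lengths with mock on each side of the marks. If the older segment gains laterals, I'll recommend sequencing, with old and new segments collected separately from both treatments.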